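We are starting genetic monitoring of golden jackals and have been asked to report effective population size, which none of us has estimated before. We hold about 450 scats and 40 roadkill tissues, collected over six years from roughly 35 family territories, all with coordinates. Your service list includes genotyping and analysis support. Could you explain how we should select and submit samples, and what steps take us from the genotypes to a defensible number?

Send all 40 tissues and a pilot of about 50 of your freshest scats, then expand to five or six per territory, favouring the latest two seasons. Confirm packaging with us first, usually separate tubes of 95% ethanol, and include dates, coordinates, territories and roadkill ages.

We would suggest 15 to 20 microsatellites, typing scats at least three times. Next, exclude dogs, foxes and hybrids, merge repeat samples of individuals, and check locus quality and population structure.

Estimate Ne by sibship in COLONY and compare with linkage disequilibrium in NeEstimator, using windows of two or three years. Thin first-degree relatives only within about one territory, to remove undispersed young. Wider thinning can lower sibship Ne, possibly by removing neighbouring breeders. The best distance for jackals is uncertain, so compare several, plus no thinning, using your breeding pair count as a rough check. Report confidence intervals, sample sizes and settings, and describe the estimate as local if your territories belong to a wider population.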